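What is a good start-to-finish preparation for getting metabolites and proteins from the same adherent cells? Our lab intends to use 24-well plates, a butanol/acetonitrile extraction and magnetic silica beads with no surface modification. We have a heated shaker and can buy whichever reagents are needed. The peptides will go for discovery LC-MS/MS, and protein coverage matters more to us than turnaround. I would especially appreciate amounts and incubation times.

Use heat-stable rapid trypsin for an hour at 60 °C, with its matching buffer and dose. Having time to spare makes standard trypsin overnight at room temperature tempting, but the rapid protocol gives around 25–30% more proteins from these beads.

Here is the full sequence.

1. Put 420 µL of 3:1 n-butanol:acetonitrile, chilled to −20 °C, into each well. Scrape and pipette to break up the cells.
2. Mix in 80 µL of beads in water, at ten parts beads to one part protein. Either 400 or 700 nm beads will work.
3. Give the mixture five minutes of cold sonication and five minutes on ice. Use a magnet to hold the beads while you collect the metabolite extract.
4. Take up beads holding 100 µg of protein in 100 µL of the trypsin supplier's digestion buffer, containing 5 mM TCEP and 20 mM chloroacetamide.
5. Add the rapid trypsin at 1:25 enzyme:protein and shake at 1,000 rpm and 60 °C for 60 minutes. Going on to 90 minutes gains nothing. A 1:10 ratio reaches similar depth in 40 minutes but uses 2.5 times the enzyme.
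6. Transfer the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

Expect more missed cleavages than overnight digestion gives, and don't switch back on that account. They tell you about the peptides you saw and nothing about the proteins you missed. Judge the preparation on protein and peptide identifications and sequence coverage.

Avoid borrowing just the temperature or the short incubation. Several things differ between the protocols, and the reason for the gap is unknown. The size of the gain comes from one cell line, so yours may differ.

An ether extraction with methyl-tert-butyl ether, followed by overnight digestion of the urea-dissolved pellet, goes about 10% deeper still, but brings more handling and more variable metabolite data. Since you want both measurements from a bead workflow, order the rapid enzyme and use the 60-minute version.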